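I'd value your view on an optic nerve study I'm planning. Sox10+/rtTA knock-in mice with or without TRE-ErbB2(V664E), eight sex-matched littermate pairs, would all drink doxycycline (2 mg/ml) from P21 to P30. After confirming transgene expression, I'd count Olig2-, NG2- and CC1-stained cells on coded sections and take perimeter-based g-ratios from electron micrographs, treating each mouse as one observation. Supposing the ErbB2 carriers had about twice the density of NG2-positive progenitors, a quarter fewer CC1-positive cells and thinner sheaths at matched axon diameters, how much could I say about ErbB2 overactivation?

Let's start with what differs between the groups. The knock-in costs one Sox10 copy, and doxycycline has effects of its own, so either might influence myelination. But both groups share the driver and the drug, so neither alone can produce the difference. We are measuring the effect of the induced transgene on that background. Leak or an insertion effect would have to cause a large oligodendrocyte phenotype independently, which is much less likely than an effect of the active receptor we have confirmed is expressed.

Next we ask whether the measurements could mislead us. NG2 also labels pericytes and some activated macrophages, but Olig2 co-labelling and morphology let us distinguish those from progenitors. A change in nerve size could alter densities, but it would push both populations in the same direction, whereas one doubles and the other falls. Comparing sheaths at matched axon diameters likewise removes a shift in calibre as the explanation for thinner myelin.

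The real limit is that we have one snapshot. More progenitors and fewer mature cells fit impaired differentiation. They also fit oligodendrocyte death followed by reactive progenitor proliferation, and losing a quarter of the mature cells could readily provoke that response. These are different routes from the same cause, so the uncertainty restricts only our mechanistic claim.

We could therefore say that ErbB2 overactivation in Sox10-expressing cells during P21–P30 expands the progenitor pool, reduces mature oligodendrocyte density and produces thinner myelin in the optic nerve. We could call that consistent with impaired maturation, but demonstrating a differentiation block would take an EdU pulse-chase or fate mapping alongside cell-death markers. We would also keep the claim to constitutive activation, since it does not tell us what endogenous ErbB2 normally does.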